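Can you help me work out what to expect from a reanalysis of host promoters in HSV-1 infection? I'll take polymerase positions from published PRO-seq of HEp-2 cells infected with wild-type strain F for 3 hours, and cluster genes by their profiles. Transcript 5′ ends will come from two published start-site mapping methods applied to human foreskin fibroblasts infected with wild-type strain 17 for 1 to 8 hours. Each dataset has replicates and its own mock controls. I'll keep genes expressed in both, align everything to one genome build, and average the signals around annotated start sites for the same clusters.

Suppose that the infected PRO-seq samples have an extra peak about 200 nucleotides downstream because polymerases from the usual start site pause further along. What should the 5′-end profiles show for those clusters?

PRO-seq locates the 3′ end of nascent RNA, where the polymerase sits, whereas start-site mapping locates the 5′ end, where it began. A polymerase that initiates normally and pauses 200 nucleotides downstream changes the first position and leaves the second alone. New initiation would instead create a 5′-end peak roughly 20 to 60 nucleotides upstream of the extra PRO-seq peak.

One concern is that strains F and 17 might affect host transcription differently. To mislead here, they would have to differ in mechanism, with one activating downstream start sites across many genes and the other not. Both are wild-type viruses with the same conserved regulators of host transcription, so differences in timing or strength are much more plausible. The 1 to 8 hour series also brackets the 3 hour sample and should accommodate a modest difference in pace.

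The cell types could matter more, since a gene expressed in both HEp-2 cells and fibroblasts need not use the same promoter. However, many shared genes use the same main start site, and scattered exceptions are unlikely to create an aligned, infection-specific peak in a cluster average. The mock profiles will show whether the starts correspond. The difference does mean that the fibroblast data provide supporting evidence about initiation in HEp-2 cells without measuring it directly.

Both 5′-end methods should therefore show a main peak at the usual start site in mock and infected samples, with no new infection-induced peak at or shortly before +200. Its height may fall as host transcription declines, but its position should hold throughout the time course, as it does in clusters lacking the extra PRO-seq peak. That pattern would support pausing further downstream by polymerases from the original promoter.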